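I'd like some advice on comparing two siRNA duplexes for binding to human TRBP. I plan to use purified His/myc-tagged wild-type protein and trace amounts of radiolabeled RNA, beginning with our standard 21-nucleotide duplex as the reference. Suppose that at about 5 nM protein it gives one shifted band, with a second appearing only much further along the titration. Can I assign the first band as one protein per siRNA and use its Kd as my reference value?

You can. The time to distrust that assignment is when TRBP carries lysine-to-alanine substitutions in either RNA-binding domain. Those proteins bind weakly and give a lone, unusually slow band, from a complex that grows with protein concentration. They call for gel filtration beside wild type before anyone assigns a stoichiometry.

You are using wild type at low nanomolar concentration, where it binds siRNA as a monomer. Its larger complex, which appears to contain two proteins, forms only at higher concentrations and accounts for your later band. You don't need a sizing series to assign the first one.

Space your protein dilutions closely around the first transition and include a lane without protein. Keep the labeled RNA well below the Kd, or use the quadratic binding equation to allow for protein depletion. Quantify free and shifted RNA, and fit the first step over the range where the second band is negligible. Repeat with independent dilutions to estimate the error.

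Label that band 1:1 and take its Kd as your reference.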